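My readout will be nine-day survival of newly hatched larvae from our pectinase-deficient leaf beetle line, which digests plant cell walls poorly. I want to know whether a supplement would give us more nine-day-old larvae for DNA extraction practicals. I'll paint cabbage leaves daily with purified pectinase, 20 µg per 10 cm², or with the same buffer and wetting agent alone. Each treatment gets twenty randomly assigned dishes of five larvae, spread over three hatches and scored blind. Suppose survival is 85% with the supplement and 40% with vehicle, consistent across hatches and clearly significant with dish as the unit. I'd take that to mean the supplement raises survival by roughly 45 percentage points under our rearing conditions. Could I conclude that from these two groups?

Each treatment contains 100 larvae, so the result represents about 85 survivors against 40. Larvae sharing a dish are not independent, but the analysis uses dishes. Random assignment and consistency across hatches make a lucky allocation unlikely, and blind scoring guards against counting the groups differently. Both groups receive the same painting, buffer and wetting agent, leaving the pectinase preparation as the systematic difference.

The preparation might help through something other than cell wall digestion in the gut, such as softening the leaf or encouraging feeding. That would matter for a claim about mechanism, but any of these routes supplies more larvae for the practicals.

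The remaining concern is that neither group eats unpainted leaves. If the vehicle is harmful, 40% could understate ordinary survival and exaggerate the practical gain. However, the supplemented larvae receive that vehicle too, and 85% survive, so it can be killing no more than about 15% of them. The same proportional loss in the controls would put survival on unpainted leaves at no more than about 0.40 divided by 0.85, or 47%, still leaving a gain near 38 points. To erase the benefit, the vehicle would have to kill about half the larvae while pectinase almost entirely prevented those deaths yet did nothing for their known digestive defect. That is a strained explanation for an improvement produced by supplying the very enzyme the line lacks.

Survival is also counted at the age when the larvae are needed, so no extrapolation to later development is involved.

The two groups would therefore support the conclusion that the supplement raises nine-day survival by roughly 45 percentage points over vehicle under these rearing conditions. The experiment can go ahead as designed.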